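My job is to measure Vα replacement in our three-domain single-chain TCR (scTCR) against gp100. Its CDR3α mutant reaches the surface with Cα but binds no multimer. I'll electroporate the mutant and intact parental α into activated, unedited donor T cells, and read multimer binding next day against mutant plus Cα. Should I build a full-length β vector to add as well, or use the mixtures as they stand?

Donor cells that bind multimer on their own will show up in my background sample, so they needn't worry me. The plan does resemble a forced pairing, in which a protein accepts an unlikely partner because nothing better is available. In TCR-negative cells, nearly any lone α rescues an scTCR, and only mispairing that withstands β and the intended Cα should count against a construct.

But that exaggeration needs an α with nowhere else to go. Unedited T cells make their own β chains, at the levels I actually care about. They are the very setting in which a cell-line result gets confirmed.

I'll take the second route and skip the β vector. Binding above the mutant-plus-Cα background, beyond replicate variation, will mean that the parental Vα has replaced the silenced one despite natural competition.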